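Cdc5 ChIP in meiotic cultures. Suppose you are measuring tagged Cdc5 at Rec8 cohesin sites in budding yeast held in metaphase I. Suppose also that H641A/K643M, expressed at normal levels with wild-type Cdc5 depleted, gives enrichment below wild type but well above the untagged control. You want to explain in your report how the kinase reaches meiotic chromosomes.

Check first for incomplete loss of docking. In mitotic G2/M arrest, this phosphate-pincer allele retains roughly 50–70% of cohesin-site signal despite near-total dependence on polo-box binding to Scc1. Meiosis involves another stage and partner, so look for the same behavior with a direct comparison.

Add W517F/V518A/L530A or W517F/H641A/K643M, both of which nearly abolish the mitotic signal at cohesin. Maintain wild-type CDC5 during growth and deplete it for the assay. Compare the alleles by ChIP-qPCR at a few Rec8 sites in three independent cultures, and blot for soluble protein. Then mutate candidate Rec8 serines and threonines to alanine in clusters, including non-Cdk sites. Confirm that Rec8 still binds chromosomes and measure wild-type Cdc5.

For now, you can safely write that "the pincer residues contribute to recruitment." Claiming that "the remainder is polo-box-independent" goes too far, as does asserting that Trp517 holds it there. If both the triple mutant and a chromosome-bound Rec8 mutant bring the signal near background, report recruitment as docking-dependent and the pincer allele as partial.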